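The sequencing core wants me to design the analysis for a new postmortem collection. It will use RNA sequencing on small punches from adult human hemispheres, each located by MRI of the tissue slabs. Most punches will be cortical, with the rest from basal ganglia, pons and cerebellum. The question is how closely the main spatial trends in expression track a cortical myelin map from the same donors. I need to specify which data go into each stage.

It would be easy to write "cortical punches only" at the top, but that would settle something important without checking it. I'll extract the trends with partial least squares, whose gene weights shift with the samples included. In the adult Allen microarray atlas, keeping the whole brain in the fit gives gradients that explain cortical myelination better than a cortex-only fit does.

Our sequenced punches amount to a different atlas, where that advantage isn't established. They will all have coordinates, though, so I can compare the options directly.

I'll specify two branches with identical processing, one using every punch and the other using cortical punches. Each gets three components, with expression predicting the three spatial coordinates. In the first branch, I'll score all punches before restricting to cortex. In both, I'll interpolate the cortical scores onto the surface, average scores and myelin over the same parcels, and regress myelin on the three gradients at once.

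The branch that accounts for more myelin variance will become the core's pipeline for this question.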